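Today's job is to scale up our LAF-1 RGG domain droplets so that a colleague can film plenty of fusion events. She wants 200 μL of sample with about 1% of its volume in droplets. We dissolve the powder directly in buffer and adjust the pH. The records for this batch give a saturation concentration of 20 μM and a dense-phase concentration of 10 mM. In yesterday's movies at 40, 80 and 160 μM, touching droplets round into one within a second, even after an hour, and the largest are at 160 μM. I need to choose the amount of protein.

My instinct is to use mass balance and add enough protein to reach her target. That can fail with an aggregation-prone domain dissolved from powder, because concentrated samples may stall as tiny droplets that stick without merging. In that case I would have to look for fusion at a lower concentration.

But this batch fuses promptly at 160 μM, still does so an hour later, and gives its largest droplets there. Growth is not stalling over the range we have filmed. If my answer lies within that range, the ordinary calculation will do.

First, I write the droplet volume fraction as (C − Csat)/(Cdense − Csat), where C is the total concentration, Csat is the saturation concentration and Cdense is the concentration inside droplets.

Second, I set that fraction to 0.01 and solve. Working in micromolar, C = 20 + 0.01 × (10,000 − 20), which is about 120 μM. That falls comfortably between two concentrations that already fuse well.

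Third, I convert this to an amount. A 200 μL sample at 120 μM needs 24 nmol of protein. I will get the mass from the construct's molecular weight, allowing for the protein content of the powder.

Fourth, I will dissolve it in yesterday's buffer, adjust to the same final pH and hold it at the same temperature, since the two phase concentrations apply only under those conditions.

Fifth, I will load the same kind of chamber, note the time of mixing and let the droplets settle for a few minutes. She can then record within the first hour, which is the period our movies cover.

There is no reason to spend protein on a search at lower concentrations or to introduce an additive. I am making the sample at 120 μM and telling her to book the microscope.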